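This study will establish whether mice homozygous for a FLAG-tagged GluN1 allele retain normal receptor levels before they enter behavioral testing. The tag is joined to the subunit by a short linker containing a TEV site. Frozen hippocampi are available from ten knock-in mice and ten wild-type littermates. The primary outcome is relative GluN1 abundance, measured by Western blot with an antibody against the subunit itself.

Abundance will be judged after tag removal, because even small tags can smear bands and make normal levels appear significantly low. Unheated, SDS-free lysates of both genotypes will be incubated with and without TEV, then denatured and blotted together. After verifying complete cleavage and unchanged wild-type signal, we will divide mean knock-in by mean wild-type loading-normalized signal for each treatment, with confidence intervals across mice. A deficit that disappears on cleavage indicates an artifact, whereas one that persists is probably real. Evidence for this artifact is limited, so immunostaining will provide an independent check.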